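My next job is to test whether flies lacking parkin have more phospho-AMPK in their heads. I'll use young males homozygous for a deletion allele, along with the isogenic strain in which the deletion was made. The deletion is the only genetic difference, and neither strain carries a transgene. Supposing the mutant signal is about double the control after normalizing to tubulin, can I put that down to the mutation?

A doubling would give me pause in an nSyb-Gal4 knockdown, since driving even a hairpin with no fly target raises phospho-AMPK about that much in young male heads. But that effect depends on Gal4 driving a construct, and my flies contain neither. The isogenic strain already matches everything except the deletion, so a hairpin control would add nothing.

I'll rear the strains together, blot independent samples side by side, and compare their tubulin-normalized signals. If the doubling holds across replicates, I'll report it as an effect of the parkin mutation.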